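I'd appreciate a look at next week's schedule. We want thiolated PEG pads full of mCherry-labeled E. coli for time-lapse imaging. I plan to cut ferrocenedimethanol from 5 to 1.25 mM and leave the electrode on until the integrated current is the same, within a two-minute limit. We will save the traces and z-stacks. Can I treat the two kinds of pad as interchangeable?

Your trace comes from mediator being oxidized, whereas a pad requires PEG to crosslink around cells. With live E. coli, the first can proceed with little cell-laden gel to show for it. Within your time limit, 0.5–2 mM captures few cells and 5 mM captures many, so the pads won't be interchangeable.

Test any reduction against 5 mM at equal charge, using your strain and a constant wait after loading. Rinse, then compare depth and mCherry signal. Remedy a large shortfall with mediator instead of time, and schedule next week's pads at 5 mM.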